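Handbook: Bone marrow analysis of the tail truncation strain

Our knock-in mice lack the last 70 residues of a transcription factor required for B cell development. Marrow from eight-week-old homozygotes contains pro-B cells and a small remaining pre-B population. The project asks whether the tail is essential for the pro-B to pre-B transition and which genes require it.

Calling the tail partly dispensable could be wrong. Those pre-B cells might exist only because truncation doubled or tripled the protein.

1. Start Δ/+ × +/− matings at once, since placing the truncation (Δ) over a null lowers its supply.
2. Stain pro-B cells with an N-terminal antibody, subtracting null background. Overexpression is known from one factor and needs confirming here.
3. Compare wild type chiefly with whichever mutant best matches its protein level, usually Δ/− if homozygotes reach twofold.
4. Count pre-B cells in every genotype. A deeper block with less protein in Δ/−, while +/− stays near normal, supports compensation.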